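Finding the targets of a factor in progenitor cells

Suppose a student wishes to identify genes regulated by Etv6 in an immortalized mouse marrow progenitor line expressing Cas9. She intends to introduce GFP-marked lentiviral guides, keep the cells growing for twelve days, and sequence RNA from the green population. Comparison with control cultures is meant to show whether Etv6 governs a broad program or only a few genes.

A short gene list on day 12 could lead her to call Etv6 a minor regulator when she has simply missed its response. In dividing pools, a knockout signature can appear and then disappear, even for a gene scored as non-essential. Gata3 behaves this way in mouse Hoxb8-FL progenitors, where the changes are distinct on days 3–5 and gone from day 7. It is not settled how many other factors follow suit, and laboratories have had differing results. She should therefore harvest early and test the later date herself.

First, she sets up enough cultures to detect modest changes, since half or more of the alleles in green cells may lack frameshifts. Three guides with eight replicates each will serve, accompanied by non-targeting and safe-locus controls for every collection.

Second, and most importantly, she sorts on day 4. Much sooner, the protein may not have gone. If it is still abundant in edited cells that day, she waits for depletion and then collects at once. Should Etv6 be essential in her line, she must get ahead of the fall in survival. Day 2 is practical for this, without having been shown to beat day 4.

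Third, she sorts the remainder on day 12. For both dates she measures frameshifts by deep sequencing and compares expression with the matching safe-locus cultures, accepting genes with adjusted P under 0.1 and an absolute log2 fold change over 0.2.

Finally, she compares the harvests. A weaker response with fewer frameshifts raises the suspicion that functional cells have taken over. A weaker response with unchanged frameshifts could reflect compensation, but that reading requires confirmed protein loss. If both dates are blank, the protein is the first thing to examine.

An undiminished response makes day 12 acceptable for Etv6. If the response weakens, she reports the early targets and keeps the early schedule.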